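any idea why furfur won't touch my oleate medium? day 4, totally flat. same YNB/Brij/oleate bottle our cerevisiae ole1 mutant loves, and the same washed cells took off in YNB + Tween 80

My best bet is the Brij. Assuming it's Brij-58, it works for cerevisiae, but furfur fails to grow on oleate carried in it, and using less doesn't help. Whether it inhibits the cells or fails to deliver the oleate is unclear. Switch to 1% Tergitol NP-40 (not Nonidet P-40): make 10 mM oleic acid in 10% Tergitol, warm, filter and dilute tenfold. Your controls already show that the cells are alive, the YNB is adequate and the oleate is usable.

Less likely, your oleate dose is inhibitory, although 1 mM is normally fine, or your strain needs the palmitate and stearate that ordinary Tween 80 brings along. Also check the pH of both media, since unbuffered YNB is acidic and that can make free fatty acids more toxic. Buffering to pH 6 with 50 mM MES takes care of that.

Strains may differ, so the quickest test is 1 mM oleate in Brij beside 1 mM oleate in Tergitol, with YNB + Tween 80 as your positive control. Inoculate washed cells at OD600 0.1, ideally after three days without lipid or detergent to reduce carryover, and give them two to three days at 32°C. If only the Brij tube fails, it's the detergent. If both oleate tubes fail, look at toxicity or a missing saturated fatty acid.

You can try those fixes in the same run, using Tergitol. For toxicity, test oleate at 0.05, 0.2 and 0.5 mM, and feed small repeated doses if the yield is low. For a missing lipid, replace half the oleate with palmitate, warming the stock until clear before adding it to warm medium. If neither detergent works, try carrying the oleate on fatty acid free BSA. Include a Tergitol-only tube, which should stay clear, and uninoculated blanks, because stored lipid and fatty acid haze can both mislead you.

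If you just need growth, stay with Tween 80. If you need defined lipids, confirm the winning condition through a second passage.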